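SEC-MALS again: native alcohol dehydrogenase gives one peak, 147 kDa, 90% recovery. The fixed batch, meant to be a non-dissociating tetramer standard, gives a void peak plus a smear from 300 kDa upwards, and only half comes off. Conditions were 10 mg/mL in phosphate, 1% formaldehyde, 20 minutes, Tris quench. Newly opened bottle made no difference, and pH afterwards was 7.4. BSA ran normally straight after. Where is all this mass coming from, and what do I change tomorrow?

You're almost certainly cross-linking tetramers to each other. Though routine for cells, 1% formaldehyde can aggregate purified protein at 10 mg/mL within 10 minutes. The missing half is probably larger aggregate caught on the filter or column. Your controls make the starting protein, bottle and instrument unlikely culprits.

- Switch to fresh BS3, which generally preserves overall shape. Fix at 0.25, 0.5 and 1 mg/mL for 30 minutes, with a 100-fold excess over tetramer (0.7 mM at 1 mg/mL).
- If you only have formaldehyde, use 0.1% for 10 to 20 minutes, no longer.
- Quench with Tris pH 8 (50 mM for BS3, 500 mM for formaldehyde), desalt promptly, and only then concentrate.
- Screen by SDS-PAGE without boiling, which reverses formaldehyde links. Choose the mildest condition giving mostly tetramer with little above it.
- Confirm about 147 kDa and good recovery by SEC-MALS, spinning the sample first.

If subunits remain unlinked, try 0.05% glutaraldehyde for 5 minutes at 0.2 mg/mL, then collect the tetramer by SEC and recheck for aggregates.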